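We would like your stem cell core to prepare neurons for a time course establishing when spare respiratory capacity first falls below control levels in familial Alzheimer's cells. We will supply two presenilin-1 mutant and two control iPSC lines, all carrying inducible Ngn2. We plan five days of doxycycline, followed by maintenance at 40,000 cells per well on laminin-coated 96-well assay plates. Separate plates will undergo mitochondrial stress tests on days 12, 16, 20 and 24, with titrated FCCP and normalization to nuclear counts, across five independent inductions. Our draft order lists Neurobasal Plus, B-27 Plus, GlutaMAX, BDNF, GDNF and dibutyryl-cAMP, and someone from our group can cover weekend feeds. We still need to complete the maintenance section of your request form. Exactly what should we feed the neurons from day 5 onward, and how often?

We're trying to date the onset of a deficit, so we need a medium that keeps the neurons healthy without protecting them from whatever causes it. Our draft should handle survival well, but could it move that date?

High glucose could favor glycolysis, although titrated FCCP with adequate assay substrates should still expose respiratory capacity. BDNF, GDNF and cAMP can influence mitochondrial biogenesis, but they also support the maturation we need, so we can justify fixed doses. Time since feeding could affect respiration too, but with assays four days apart, alternate-day feeds keep that interval constant.

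The harder concern is B-27 Plus. Standard B-27 contains vitamin E, glutathione, catalase and superoxide dismutase, and we should assume similar protection from Plus. If mutant presenilin erodes spare capacity partly through oxidative stress, that protection could delay or hide the decline, although results on such masking differ between labs. Feeding controls identically wouldn't solve this, because the mutants could benefit more, and five inductions would simply repeat the bias. Omitting antioxidants risks poorer survival, but we can see that in a pilot, whereas masking would look like a believable negative result.

So let's change the order. From day 5, we'll use standard Neurobasal with 2% B-27 minus antioxidants, 2 mM GlutaMAX, 10 ng/mL each of BDNF and GDNF, and 100 µM dibutyryl-cAMP, without doxycycline. We'll start with a complete change to 150 µL per well, then gently replace half every 48 hours from day 7 through day 23, weekends included. Each plate then gets its last feed 24 hours before its assay.

Before the five inductions, we should take all four lines to day 24 once, alongside wells given antioxidant-containing standard B-27, to confirm that controls stay attached and retain their reserve. We can be moderately confident that any deficit will appear at least as early without antioxidants, though masking remains an inferred risk, and the onset we report will be specific to this medium.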